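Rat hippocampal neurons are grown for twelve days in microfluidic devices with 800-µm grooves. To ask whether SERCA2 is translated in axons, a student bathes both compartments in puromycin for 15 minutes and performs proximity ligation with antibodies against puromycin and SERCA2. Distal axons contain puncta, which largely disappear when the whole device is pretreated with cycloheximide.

**1. What can the student conclude?**

Newly synthesised SERCA2 is present in axons, but its source is unresolved. Somatic protein would need to travel at only about 0.9 µm/s, within reach of fast transport. Global cycloheximide would remove imported and local signal alike.

**2. Which experiment identifies the source?**

Give puromycin exclusively to axons (A), and verify that the cell bodies stay virtually unlabelled. In sister devices, give it exclusively to cell bodies, confirm their labelling and count axonal puncta (S). For background (B), inhibit axonal translation before an axonal pulse. Always keep less fluid on the treated side, match pulse lengths and fix at once. Check specificity with about 24 hours of axonal SERCA2 siRNA.

**3. How should the counts be read?**

Compare puncta per tubulin-positive area at equal distances from the grooves, across independent cultures. With unlabelled cell bodies, A > B supports axonal translation, and A > S adds confidence. The ratio (S − B)/(A − B) gauges crossover. Subtracting S from A would be wrong, since condition A has no labelled cell bodies to export anything.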